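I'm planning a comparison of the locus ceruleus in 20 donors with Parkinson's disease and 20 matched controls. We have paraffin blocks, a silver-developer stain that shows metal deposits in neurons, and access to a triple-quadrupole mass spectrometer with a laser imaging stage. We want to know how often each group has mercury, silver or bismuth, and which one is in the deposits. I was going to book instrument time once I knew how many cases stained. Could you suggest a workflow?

Book time for all 40 donors, however they stain. Your stain, autometallography, is far more sensitive than ablation, but it sees only reactive inorganic deposits. The spectrometer measures the elements in any form, so mapping just the stained cases would miss metal and could distort your group comparison.

Plan for half or more of the unstained donors to show something, most likely silver. The evidence for that is slim and may not carry over to Parkinson's disease, so you will check it in step 5.

1. Cut adjacent 7 µm sections, with spares. Always compare the same side, as the left and right nuclei can differ.
2. Stain one section per donor, with a known positive in every run. Use a counterstain-only section to distinguish neuromelanin, and record the percentage of neurons containing ten or more grains.
3. Use the stained slide to find the nucleus on its undeveloped neighbour. Map silver-107, mercury-201 and bismuth-209 with a 50 µm spot, adding phosphorus for cellularity and silver-109 to check interference.
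4. Have someone who hasn't seen the staining scores judge the maps against blanks and nearby tissue. They should require an anatomical pattern, discount cut edges and inspect processing blanks for contamination.
5. Count all four pairings of stain and map results in each group. Divide the ablation-only count by the number of unstained donors, and give a binomial interval.
6. Where both tests are positive, the map gives you only a shortlist. Pretreat a spare section with potassium cyanide under your laboratory's cyanide rules, then stain again. This removes silver, so lost grains support silver and remaining grains point to mercury or bismuth.

Provided the controls pass, read a map-only result as probably unreactive metal and a stain-only result as probably deposits below the instrument's limit. The latter is why you can't screen with the maps either. Describe double negatives as having no detected metal.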